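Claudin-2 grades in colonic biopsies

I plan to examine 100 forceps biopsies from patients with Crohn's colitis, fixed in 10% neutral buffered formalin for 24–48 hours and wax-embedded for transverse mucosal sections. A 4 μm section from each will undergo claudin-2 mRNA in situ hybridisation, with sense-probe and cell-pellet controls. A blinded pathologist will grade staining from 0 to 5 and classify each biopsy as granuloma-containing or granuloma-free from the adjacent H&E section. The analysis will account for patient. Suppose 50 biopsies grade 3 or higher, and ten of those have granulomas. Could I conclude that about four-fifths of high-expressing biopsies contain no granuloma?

Let's draw the biopsy as a lump roughly 2–3 mm across, then draw our 4 μm section as a line through it. We are looking at well under 1% of the tissue, so we need to ask whether that line represents the lump for each of our two measurements.

For claudin-2, we might worry that patchy inflammation makes the grade depend on cutting depth. Expression does vary along the crypt, so orientation matters somewhat. But a reasonably oriented section samples many crypts, and inflammatory induction generally extends across neighbouring ones. We might move some borderline biopsies by a grade, but we would need widespread, large shifts to undermine the high-expressing group, and that seems unlikely.

Now let's draw a granuloma. It is a discrete object, roughly 0.1–0.3 mm across, and a positive biopsy may contain only one or two. A single plane through 2 mm of tissue has roughly a one-in-ten chance of hitting a lone 0.2 mm granuloma. Multiple granulomas improve the odds, but many positive biopsies will still look negative. Using the adjacent section aligns the two readings, yet samples essentially the same plane, and the pathologist cannot score what remains in the block.

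How much could that matter? If one section detects half of the positive biopsies, our ten would represent about twenty, leaving 60% granuloma-free. If it detects a third, only about 40% would be free. Those sensitivities are illustrative, but both are plausible.

So we cannot conclude that four-fifths contain no granuloma. We can say that 40 of 50 high-expressing biopsies showed none in the one section examined, and the true granuloma-free fraction is probably appreciably lower. To classify whole biopsies, we should examine H&E step sections through each block, roughly every 50 μm, with intervening sections for doubtful foci.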